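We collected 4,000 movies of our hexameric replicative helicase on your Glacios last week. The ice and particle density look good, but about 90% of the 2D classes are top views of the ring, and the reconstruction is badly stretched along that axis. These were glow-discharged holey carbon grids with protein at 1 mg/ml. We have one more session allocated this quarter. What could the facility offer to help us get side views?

Your rings are most likely sticking face-on to the air-water interface, so we'd suggest a detergent screen first, with tilted collection as the fallback. In order, we would try the following:

1. Add detergent just before freezing, such as 4 to 8 mM CHAPSO, or fluorinated octyl maltoside at 0.01 to 0.05%. CHAPSO usually reduces particle numbers sharply, so bring protein at 4 to 8 mg/ml.
2. Use graphene oxide or 2 nm continuous carbon, with or without polylysine, at about 0.05 to 0.2 mg/ml. This is the better choice if protein is scarce, though carbon adds background.
3. Collect at 30 to 40° tilt, ideally on gold foil grids to limit movement. This needs no sample changes and also works on your remaining grids, at some cost in resolution.

Meanwhile, repick your existing movies with Topaz trained on the non-top classes, since side views are often missed, and check whether they favour thicker ice. Keep those data to merge later. If it suits your question, forked DNA with a nucleotide analogue may also change the orientations.

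Ask us about a short screening slot before you book the session, as a few hundred movies and 2D classification per condition should show what works. Send us your buffer composition, how much protein you have and how far it concentrates, and we can plan the grids.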